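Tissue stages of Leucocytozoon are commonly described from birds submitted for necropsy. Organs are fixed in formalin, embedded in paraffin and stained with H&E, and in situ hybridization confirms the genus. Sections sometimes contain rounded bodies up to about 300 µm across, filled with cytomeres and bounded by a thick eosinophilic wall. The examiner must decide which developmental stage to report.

First test whether the wall belongs to a blood vessel, because ordinary meronts crowded into one can mimic a single megalomeront. Stain an adjacent section for alpha-smooth muscle actin, and look for a cellular lining, erythrocytes within an intact wall, and vascular branches. Actin alone is insufficient, since capsules can also express it. When labeling and anatomy agree, report an intravascular meront cluster. Reserve "megalomeront" for one enlarged host cell with a central body, its greatly enlarged nucleus. Otherwise, leave the stage undetermined. These criteria rest on little material, so confirm them across sections.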